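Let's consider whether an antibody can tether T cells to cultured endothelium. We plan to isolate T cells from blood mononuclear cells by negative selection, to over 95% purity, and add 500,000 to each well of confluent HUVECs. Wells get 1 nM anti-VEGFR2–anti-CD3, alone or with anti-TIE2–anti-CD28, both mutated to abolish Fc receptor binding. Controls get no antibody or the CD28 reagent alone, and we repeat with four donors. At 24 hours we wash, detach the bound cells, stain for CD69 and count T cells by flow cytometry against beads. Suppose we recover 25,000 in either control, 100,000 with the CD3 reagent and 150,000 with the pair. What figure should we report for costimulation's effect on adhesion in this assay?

Besides signalling, the CD28 reagent could physically bridge T cells to TIE2. Alone, however, it leaves recovery at 25,000, so independent tethering is negligible. Some cooperative bridging alongside the CD3 reagent remains possible, but that would still be added adhesion. Negative selection leaves the cells uncoated, and the Fc mutations prevent recruitment through Fc receptors.

The antibodies also activate T cells, which could raise counts through division. Resting T cells generally need longer than 24 hours to divide, so this cannot plausibly supply 50% more. Cytokines may make the endothelium stickier, but that is part of the effect being measured.

Washing removes loosely held cells, as intended, while detachment and staining lose some from every condition. The CD3 reagent can mask or downregulate CD3, but both compared arms contain it, and T cells are readily distinguished from HUVECs by scatter or CD45. Counting all T cells, regardless of CD69, avoids confusing activation with number.

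The figure to report is a 1.5-fold increase in adherent T cells over the CD3 reagent alone: 150,000 versus 100,000, or 30% versus 20% of input. Subtracting the 25,000 background gives about 1.7-fold for antibody-dependent adhesion, which should be labelled as such if quoted.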